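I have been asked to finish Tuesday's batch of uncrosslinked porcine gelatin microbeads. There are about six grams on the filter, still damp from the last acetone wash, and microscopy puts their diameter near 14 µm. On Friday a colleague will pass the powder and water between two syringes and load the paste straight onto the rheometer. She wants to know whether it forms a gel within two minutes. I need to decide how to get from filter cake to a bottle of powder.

Her reading will come from beads that take up water and then stick together under shear. Strokes delivered before they hydrate probably do little, and my drying choice sets how fast they hydrate. I would normally reach for the vacuum line, but high vacuum makes these beads wet several times more slowly, even without heat.

So I will spread them thinly in a ventilated place for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Once their mass is stable, I will seal them with no finishing vacuum step. The balance cannot tell me about wetting, so I will also check that a 20 µL water droplet sinks in within about a second.

She can then mix 400 mg with 1.6 mL of water at 25 °C, excluding air, for 100 cycles at one per second. If the gel is weak, we will compare immediate mixing with a 60-minute rest in water beforehand, three replicates each. Recovery would point to slow hydration. Any vacuum-dried powder gets that hour by default.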